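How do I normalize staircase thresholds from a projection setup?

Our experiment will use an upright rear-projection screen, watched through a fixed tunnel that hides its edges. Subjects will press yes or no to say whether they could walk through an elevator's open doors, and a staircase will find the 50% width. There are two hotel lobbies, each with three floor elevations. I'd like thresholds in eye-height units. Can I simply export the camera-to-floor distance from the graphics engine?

Export it, but also find out where subjects think their eye level is. With a projector and yes/no responses, you still have a screen scene seen through a tunnel. Perceived eye level there can depart a long way from the vanishing point, differently for different scenes, and a higher floor brings it higher. The engine's number contains none of that.

Append an adjustment task to the staircases, with nobody changing position. Freeze the doors 90 cm apart and let each subject steer a thin horizontal line to eye level. Take six to ten settings in all six conditions, splitting the starts evenly between top and bottom. Interleave the conditions randomly with an empty field, which shows any bias they bring without a lobby.

For each condition, find how far the average line sits above the elevator sill on the projection surface. Subjective eye height equals that length times the simulated distance to the doors, divided by the eye-to-screen distance.

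Keep everything in lengths, and tabulate each threshold over both the measured and the exported height, with confidence intervals for the within-subject differences.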